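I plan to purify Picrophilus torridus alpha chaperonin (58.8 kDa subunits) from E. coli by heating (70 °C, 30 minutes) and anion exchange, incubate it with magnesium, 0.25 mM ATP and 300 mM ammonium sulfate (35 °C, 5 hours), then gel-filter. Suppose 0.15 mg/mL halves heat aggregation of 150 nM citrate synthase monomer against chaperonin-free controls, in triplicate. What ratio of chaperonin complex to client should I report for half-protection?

I'll start with the subunits: 0.15 g/L divided by 58,800 g/mol is 2.55 μM. This is an archaeal group II chaperonin from a relative of Thermoplasma, so I expect two rings of eight subunits, totalling about 941 kDa. That gives about 160 nM complex.

Could the recombinant protein have failed to form those rings? If only half were assembled, my complex concentration would be twofold too high. But thermosome alpha subunits commonly assemble on their own, and magnesium, ATP and ammonium sulfate favour assembly. Gel filtration then easily separates a particle of about 940 kDa from free subunits. Provided the concentration refers to that high-mass peak, clear of void-volume aggregates, I see little reason to expect a large error. Even nine-membered rings would only move the figure to 142 nM.

I also wonder about ammonium sulfate stabilising citrate synthase and mimicking protection. That would require substantial carryover, and gel filtration removes the assembly salts and free ATP, so it should be negligible against controls in the same final buffer.

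Dividing 160 nM by 150 nM gives about 1.06. I would report half-protection at approximately one chaperonin complex per citrate synthase monomer, stating that this assumes a 16-subunit complex. That is equivalent to 17 chaperonin subunits per client monomer, or about two complexes per citrate synthase dimer.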